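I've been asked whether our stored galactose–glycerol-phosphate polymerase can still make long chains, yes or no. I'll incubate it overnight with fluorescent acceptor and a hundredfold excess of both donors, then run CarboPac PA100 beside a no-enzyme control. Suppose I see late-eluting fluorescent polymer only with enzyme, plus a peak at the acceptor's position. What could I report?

I'm assigning peaks by position, and one position can conceal several species. The fast gel band of the protein LC3B does this, holding both lipid-attached product and a soluble intermediate. My apparent acceptor peak may well be mixed too: galactose shifts short chains earlier and glycerol-phosphate shifts them later, so several repeats can go unnoticed without a gel.

But that could only spoil an answer that depended on the starting peak. Mine depends on the late material, where retention does track length, and hidden short chains can't undo its existence.

I'll run the column as planned, overlay the control, and report yes if that late polymer appears.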